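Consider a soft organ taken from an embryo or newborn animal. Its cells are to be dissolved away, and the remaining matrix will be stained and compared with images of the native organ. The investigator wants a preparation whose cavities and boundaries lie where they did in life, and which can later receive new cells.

A scaffold image records the shape that matrix holds unaided. Immature matrix can cave in once emptied, while keeping its collagen and laminin. Gentler extraction still removes the supporting cells, so reinforcement must precede extraction.

That reinforcement must leave cell contents soluble, which excludes aldehydes. EDC couples carboxyls to amines and probably stays outside intact membranes. It therefore belongs before any solvent, detergent or hypotonic lysis, in buffer free of competing amines and carboxylates.

For mouse pancreas, this means 5 minutes in fresh 5 mM EDC hydrochloride (0.1 M MES, pH 4.7, room temperature). Acetone, changed once, follows for 30 minutes in embryos or 2 hours in newborns. Next comes 10 mM NaOH until transparent, then about 500 U of DNase I at 37°C for as long as the acetone took. Agitate, rinsing with ultrapure water after each stage. Finish with three days in antibiotic PBS and 4 hours in medium.

Evidence is qualitative and pancreatic. Elsewhere, use native and uncrosslinked controls to find the lowest dose that preserves continuous basement membranes without retaining cellular material.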